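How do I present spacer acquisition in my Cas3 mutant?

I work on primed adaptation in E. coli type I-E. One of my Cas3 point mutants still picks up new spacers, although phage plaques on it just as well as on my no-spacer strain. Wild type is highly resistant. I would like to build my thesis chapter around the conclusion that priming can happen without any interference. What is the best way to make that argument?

Best answer: Your argument needs interference to be absent, and normal plaquing cannot establish that. Partial defence may vanish over the many infection rounds that make a plaque. Blocking a plasmid from establishing in a single cell can reveal it, despite wild type showing a smaller effect in that assay.

Switch on cas and guide expression first, then make electrocompetent mutant, wild-type and no-spacer cells, at least three batches each. Give separate aliquots roughly 10 ng of a compatible empty vector, the vector with your protospacer and PAM, or that construct with a known escape mutation. Select for the incoming plasmid.

Score each batch as log10(empty-vector efficiency / target efficiency), less the no-spacer score. Wild type should be near 2, and the escape construct should behave like empty vector throughout.

Any repeatable target-specific deficit means your mutant still interferes, which changes the chapter. Write "undetectable under these conditions" only if the confidence interval covers zero and rules out about threefold, an unvalidated working margin. Support for the sensitivity difference is slim, so run a known weak variant too.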